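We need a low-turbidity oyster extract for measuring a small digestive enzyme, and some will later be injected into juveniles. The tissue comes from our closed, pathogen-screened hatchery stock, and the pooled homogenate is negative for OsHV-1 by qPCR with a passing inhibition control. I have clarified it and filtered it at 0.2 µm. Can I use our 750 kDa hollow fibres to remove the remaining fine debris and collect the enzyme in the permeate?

A permeate forms as water and small solutes cross a membrane's pores, accompanied by a little larger material because those pores vary. With heavily infected tissue, that small leak matters: several percent of OsHV-1 can cross 750 kDa fibres and still kill injected oysters. Your stock is screened and the homogenate itself tests negative, so there is no large viral load to leak through. Go ahead with your module.

1. Rinse it with virus-free seawater, using a flow path that has not handled infected material.
2. Save some feed, then filter the rest cold at the recommended pressure.
3. Collect the permeate and record its volume and turbidity.
4. Assay the enzyme in both samples. Recovery equals permeate activity per millilitre times permeate volume, divided by the corresponding product for the feed.
5. Include your usual seawater control when injecting juveniles.

Judge the preparation by clarity and enzyme recovery. Moving to 500 kDa for viral clearance would serve no purpose here and might reduce your protein yield.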